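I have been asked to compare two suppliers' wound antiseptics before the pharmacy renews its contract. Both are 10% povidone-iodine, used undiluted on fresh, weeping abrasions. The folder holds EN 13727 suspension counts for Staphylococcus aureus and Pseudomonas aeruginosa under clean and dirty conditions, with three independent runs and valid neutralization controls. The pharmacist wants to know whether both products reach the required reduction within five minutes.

Counts like these come from mixing bacteria, an organic load and antiseptic, then neutralizing and plating the survivors. With a dilute chlorine rinse, I would question the loads, because low albumin overstates killing in exudate and albumin with erythrocytes can understate it. These products are both 10% povidone-iodine, though, which is largely insensitive to that choice, so the standard conditions will serve. I will subtract log10 survivors from the log10 starting count, allowing for dilution, and report each five-minute reduction and its spread against the requirement.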